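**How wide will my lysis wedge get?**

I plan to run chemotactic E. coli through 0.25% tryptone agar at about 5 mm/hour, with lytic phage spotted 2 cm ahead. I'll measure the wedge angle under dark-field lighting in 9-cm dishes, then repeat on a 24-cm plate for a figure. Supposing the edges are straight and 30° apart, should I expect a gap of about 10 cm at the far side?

**Best answer**

Your estimate extends an early trend in something that alters its own steering. When a moving population creates the signal it follows, removing part of it changes the signal for the rest, and the turn can take a long time to show.

Here, dead cells leave attractant uneaten. That surplus draws both flanks inward, so your triangle will greatly overestimate clearing. Expect widening at first, then inward curvature and reunion, perhaps at around 30 hours and 15 cm, though this depends on the phage, host and medium. Beyond that, a narrow infection travels with the front, leaving a thin trail.

To capture this, inoculate the large plate near a corner, overlay mineral oil against evaporation, and image for about 48 hours. Subtract consecutive frames to locate the front, and measure the gap there. Report a final width only once it plateaus and the infection keeps pace with the front.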